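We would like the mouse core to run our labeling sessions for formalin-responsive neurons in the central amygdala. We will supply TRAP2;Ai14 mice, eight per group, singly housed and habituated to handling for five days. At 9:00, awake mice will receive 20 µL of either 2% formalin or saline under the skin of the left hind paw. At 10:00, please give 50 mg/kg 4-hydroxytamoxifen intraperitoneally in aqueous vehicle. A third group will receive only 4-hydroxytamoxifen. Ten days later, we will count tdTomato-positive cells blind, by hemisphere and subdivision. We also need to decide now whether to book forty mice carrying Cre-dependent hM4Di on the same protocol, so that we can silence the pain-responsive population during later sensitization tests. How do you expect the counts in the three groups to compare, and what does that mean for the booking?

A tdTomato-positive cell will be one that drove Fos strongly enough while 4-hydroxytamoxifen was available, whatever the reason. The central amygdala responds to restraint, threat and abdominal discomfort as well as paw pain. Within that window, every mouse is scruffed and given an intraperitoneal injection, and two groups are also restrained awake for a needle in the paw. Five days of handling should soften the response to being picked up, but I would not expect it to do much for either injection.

What matters, then, is which dosing time best separates formalin from the procedure used to deliver it. All three groups share the abdominal injection, so that sets the baseline. The paw injection adds its own burst of CreER, which is likely to be present an hour later and available for permanent labeling. I would expect saline counts above baseline at 10:00, and formalin counts only modestly higher still. With hM4Di, any behavioral effect could then come from cells recruited by restraint and puncture.

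Waiting should help, because that burst will decay while the formalin-injected paw stays inflamed. The risk is that the amygdala's formalin response also weakens, so the delay needs testing before forty mice depend on it.

I would ask the core to compare the three reporter groups at delays of roughly three and five hours, and leave the hM4Di mice unbooked for now. Choose the delay that brings saline near the drug-only level while preserving a clear formalin excess, then book the silencing cohort on that protocol.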